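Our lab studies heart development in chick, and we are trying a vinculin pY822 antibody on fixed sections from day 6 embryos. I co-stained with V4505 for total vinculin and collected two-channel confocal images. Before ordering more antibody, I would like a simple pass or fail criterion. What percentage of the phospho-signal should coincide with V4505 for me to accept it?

No overlap cutoff can settle this yet. In fixed developing mouse heart, V4505 labels adhesions but misses genuine cytoplasmic pY822 puncta, perhaps because phosphorylation changes vinculin's shape. Chick may or may not behave likewise, so your criterion could reject a good antibody.

Test the phospho-signal separately. Lacking a non-phosphorylatable mutant, compare phosphatase-treated and buffer-only sections, and try a second pY822 antibody, although both checks are weaker. Locate the signal using alpha-actinin and N-cadherin, keeping cell interiors in view. Only then ask whether V4505 detects the pool that passed those checks.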